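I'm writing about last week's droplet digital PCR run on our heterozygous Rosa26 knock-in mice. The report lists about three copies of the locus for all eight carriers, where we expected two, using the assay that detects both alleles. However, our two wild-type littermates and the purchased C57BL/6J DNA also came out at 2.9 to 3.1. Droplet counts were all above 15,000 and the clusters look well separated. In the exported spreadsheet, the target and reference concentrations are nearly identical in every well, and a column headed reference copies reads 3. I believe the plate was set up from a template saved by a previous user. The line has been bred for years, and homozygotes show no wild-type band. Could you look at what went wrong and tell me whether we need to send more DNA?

You don't need to send more DNA. This looks like an analysis setting, with the reference copy number left at 3 when it should be 2, most likely carried over from the saved template.

The software divides the target concentration by the reference concentration and multiplies by the number entered for reference copies. Your concentrations are nearly identical, so the ratio is about 1 and every sample is reported as about 3. With the setting at 2, the controls' values of 2.9 to 3.1 become about 1.9 to 2.1, and the carriers also come out at about two. That is just what an assay detecting both alleles should give. The purchased C57BL/6J DNA reading the same as your mice confirms that the shift has nothing to do with the knock-in, and the droplet counts and separation give no reason to repeat the run.

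The fix is for us to reopen the original file, set reference copies to 2 in every well, and reissue the report. At the same time, we should confirm that the template's assay names and channels are right and that the reference is a standard two-copy autosomal gene. Meanwhile, you can multiply the reported copy numbers and their confidence limits by two thirds. The template needs correcting too, along with any other runs that used it.

Your results are consistent with normal heterozygotes, so carry on breeding as usual. If you also wanted to confirm a single copy of the insert, that takes an insert-specific assay, which should read zero in wild types, one in heterozygotes and two in homozygotes, and could be run on any remaining DNA.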